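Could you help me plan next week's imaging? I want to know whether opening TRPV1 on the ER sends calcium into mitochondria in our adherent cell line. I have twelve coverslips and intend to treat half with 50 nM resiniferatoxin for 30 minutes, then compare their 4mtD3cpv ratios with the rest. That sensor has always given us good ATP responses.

I would make three changes. First, express mito-R-GECO1, because a modest ER leak can stay beneath the detection limit of 4mtD3cpv even when ATP looks excellent. Second, work up to 10 µM resiniferatoxin, as the intracellular channel may need that much. Third, add it on the stage after a baseline and film the next several minutes. Your half-hour wait would catch the later decline and could suggest the opposite answer. Compare baseline-normalized traces with vehicle. This advice rests on limited evidence, so verify your dose with an ER sensor and monitor matrix pH.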